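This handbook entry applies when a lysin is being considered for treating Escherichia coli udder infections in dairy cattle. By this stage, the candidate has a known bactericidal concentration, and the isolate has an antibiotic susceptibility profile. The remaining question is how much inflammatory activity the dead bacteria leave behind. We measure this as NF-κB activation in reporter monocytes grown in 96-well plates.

Most people reach first for a syringe filter to protect the monocytes. Doing so can erase the response, possibly because lysin binds lipopolysaccharide, peptidoglycan and DNA into aggregates too large to pass. The evidence is narrow and the mechanism unproven, so measure the loss for each candidate.

1. Treat washed bacteria in endotoxin-free buffer, at a dose and time that left no colonies in a pilot. Complete killing makes filtration unnecessary.
2. Save some whole lysate, because spinning may also remove aggregates. For supernatant, try 6,000 × g for five minutes, an unvalidated starting point, and record the conditions.
3. **Keep the main portion unfiltered.** This matters most. Pass a matched portion through a 0.22 µm filter for comparison.
4. Plate 100 µL of every fraction, neutralizing residual lysin so survivors can grow. Require no colonies after at least overnight incubation at 37°C, which detects about 10 CFU/mL. Otherwise, strengthen the treatment or use fewer bacteria.
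5. Resuspend each fraction to recover settled material. Add 20 µL to about 50,000 monocytes in 180 µL, testing several dilutions in triplicate. Incubate for 20 hours with antibiotics active against the isolate to suppress undetected survivors.
6. Include buffer, lysin alone, known agonists and untreated culture filtrate. Activity in that filtrate does not prove that lysate tolerates filtering. Sonicated bacteria with and without lysin can reveal masking, provided they plate clean.
7. Measure monocyte viability, since toxicity also lowers the signal.
8. Divide each signal by the vehicle signal. The share lost is (unfiltered fold − filtered fold) / (unfiltered fold − 1), provided readings are in the linear range and the unfiltered response clearly exceeds baseline. Compare whole lysate with supernatant likewise.
9. Report the less processed sample wherever activity is lost. Filtrate suffices if pairs agree or only filterable material matters. If survivors force filtration, state that total activity may be underestimated.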